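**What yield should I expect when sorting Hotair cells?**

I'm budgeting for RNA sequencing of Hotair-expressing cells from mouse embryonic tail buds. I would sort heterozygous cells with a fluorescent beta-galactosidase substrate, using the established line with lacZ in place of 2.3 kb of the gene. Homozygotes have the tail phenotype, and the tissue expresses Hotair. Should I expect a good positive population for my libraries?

**Best answer:** Don't budget on one. That exon 1 allele works as a knockout but fails as a reporter, so your negative fraction could contain the very cells you want. Neither the phenotype nor the tissue's RNA guarantees lacZ activity.

The 0.43 kb exon 2 replacement, retaining exon 1 and intron 1, gives the same phenotype and stains embryonic tail buds faithfully. Obtain that line, set gates against wild-type littermates, and run a small sort. Order the libraries once RT-qPCR confirms that endogenous Hotair is enriched in the positive fraction.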